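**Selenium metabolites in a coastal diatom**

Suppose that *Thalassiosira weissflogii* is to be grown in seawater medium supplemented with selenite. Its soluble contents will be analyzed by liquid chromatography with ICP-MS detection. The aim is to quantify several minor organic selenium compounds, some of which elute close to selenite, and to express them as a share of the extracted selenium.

A routine saline rinse may leave enough selenite to obscure those compounds and shrink their share. In stationary-phase *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* given 100 µg Se/L, phosphate washes leave less selenite than plain washes and largely spare organic selenium. A diatom needs its own check.

Divide one culture into six portions and centrifuge at 5,700 × g for 20 minutes at 4 °C. Assign three pellets to ice-cold 0.6 M NaCl with 2.38 mM NaHCO₃ at pH 7.5, and three to saline that also contains 25 mM sodium phosphate. Wash each three times, recovering the cells at 3,800 × g for 10 minutes at 4 °C. Match pH, osmolality, timing and extraction, include a cell-free medium blank, and express peaks per recovered cell.

The selenite removed is likely external, but this comparison cannot locate it. If organic peaks also decline, suspect leakage and omit phosphate. If selenite is unchanged, retain plain washes. If only selenite declines, adopt phosphate and report the organic share under both washes.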